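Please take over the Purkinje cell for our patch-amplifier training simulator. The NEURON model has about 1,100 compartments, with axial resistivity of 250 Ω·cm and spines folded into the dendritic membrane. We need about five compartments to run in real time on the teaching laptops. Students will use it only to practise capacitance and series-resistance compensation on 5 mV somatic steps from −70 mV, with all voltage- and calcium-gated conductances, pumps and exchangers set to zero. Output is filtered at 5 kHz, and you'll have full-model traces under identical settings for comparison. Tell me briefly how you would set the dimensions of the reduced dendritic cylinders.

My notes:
What the students will see is the current transient from a small somatic step, so I need to preserve the load seen by the pipette. That means total capacitance, input resistance and the axial resistance through which the dendritic membrane charges. Merging branches by cross-section alone would lose membrane area, and with it much of the slow tail that makes a Purkinje cell awkward to compensate.

Could a match on one sweep go stale over a long practice session? With the gated conductances, pumps and exchangers off, there is no sag, inactivation or calcium-dependent current to develop. The cell is a fixed linear circuit, and even incomplete relaxation between steps follows from the same response. Losing local dendritic voltages is harmless too, because nothing depends on them and nobody records there.

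Spines could trip me up only through bookkeeping. Their contribution is already folded in, so I will carry it over once, for both capacitance and leak. Are five compartments enough? They cannot reproduce every fast charging component, but the 5 kHz filter smooths events lasting tens of microseconds, and the heavily branched tree looks from the soma like a few lumped loads. Four dendritic compartments should cover what remains visible.

I will keep the soma as it is and divide the dendrites into four bands by electrotonic distance, finer near the soma, each becoming one cylinder in a chain. Each cylinder gets its band's membrane area and effective axial resistance, with parallel branches combined as conductances and resistivity left at 250 Ω·cm. Area fixes length times diameter, and resistance fixes length over diameter squared, so the two determine both dimensions. Then I will tune the four axial resistances against the supplied full-model traces, holding the areas constant, until the peak, tail and steady current overlay. I am confident this ordinary passive reduction will serve for compensation practice, and I see no reason to build anything more elaborate.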